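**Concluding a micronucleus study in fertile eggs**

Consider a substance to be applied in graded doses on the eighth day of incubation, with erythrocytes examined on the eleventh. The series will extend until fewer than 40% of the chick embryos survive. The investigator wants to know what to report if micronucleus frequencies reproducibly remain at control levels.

The answer depends on the dose at which survival collapses. Toxicity demonstrates exposure and usually supports a negative, but below about 1 mg/egg, an approximate boundary, a further test is needed. Day-8 treatment misses benzo[a]pyrene, and sometimes potassium dichromate, even when pushed to strong toxicity.

On day 9, eggs tolerate roughly ten times as much of the former and twice as much of the latter, and both increase micronuclei. The higher dose is the probable explanation, although developmental stage and the shorter sampling interval remain possibilities. Evidence for the benefit extends only to one-off experiments with these two substances in White Leghorn eggs.

To retest, repeat range-finding on day 9, working upward from the day-8 limit. Take the highest dose leaving at least 40% viable as the top dose. Treat once on day 9 and score coded day-11 slides against solvent controls. Three daily doses can add compound without aiding detection.

Begin with day 8, which detects many genotoxins at 1 mg/egg or less, but complete the retest before reporting any negative capped by toxicity below that level.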